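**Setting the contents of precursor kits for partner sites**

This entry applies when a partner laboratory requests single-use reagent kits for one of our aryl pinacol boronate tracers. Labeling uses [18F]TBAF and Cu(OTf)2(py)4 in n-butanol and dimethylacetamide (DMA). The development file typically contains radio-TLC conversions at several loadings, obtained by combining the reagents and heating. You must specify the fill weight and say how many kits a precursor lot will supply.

1. Package copper and boronate separately. Copper needs time with fluoride first, and omitting this can halve low-loading conversion and inflate the fill weight.
2. For qualification, dry fluoride with 0.75 µmol tetrabutylammonium bicarbonate and add 200 µL n-butanol, because the alcohol improves labeling.
3. **Add about 4.9 mg of copper complex in 100 µL DMA, and stir for 5 minutes at room temperature without boronate.** This is the step that can save precursor, so print it on the kit instructions.
4. Add 7 µmol of boronate in 300 µL DMA, giving the desired 1:2 solvent ratio. Stir at 110 °C for 10–15 minutes, cool, and quench with 1 mL water.
5. Run replicates with and without the pre-stir, because its generality is uncertain and it is unlikely to overcome steric hindrance.
6. Verify identity by HPLC co-injection and separation from authentic protodeboronated arene, which may share the tracer's target.
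7. Retaining step 3, decrease both reagents together to the smallest fill that meets specification. Divide the usable lot by that fill to count the kits.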